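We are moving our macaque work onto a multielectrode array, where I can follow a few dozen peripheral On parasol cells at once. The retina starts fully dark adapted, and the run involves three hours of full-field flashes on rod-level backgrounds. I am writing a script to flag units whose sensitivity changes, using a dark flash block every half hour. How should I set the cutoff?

Dark gain in On parasol cells depends strongly on earlier light, even when bleaching is negligible. It is also nonlinear and slightly below peak, owing to suppression that exposure appears to weaken. Any cutoff could therefore flag healthy units and pass declining ones.

Record darkness once, before the tissue sees any background. Immediately afterward, and between test levels, repeat one weak flash on about 0.05 isomerizations per rod per second. That level is a practical choice, so verify linearity there. Flag each unit's persistent gain shifts on this background that exceed trial-to-trial uncertainty.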